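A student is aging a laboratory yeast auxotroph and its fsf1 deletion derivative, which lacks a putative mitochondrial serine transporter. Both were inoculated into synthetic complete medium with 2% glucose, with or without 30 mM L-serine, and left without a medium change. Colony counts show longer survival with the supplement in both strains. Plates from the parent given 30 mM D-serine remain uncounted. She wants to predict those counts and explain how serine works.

The only dose used is 30 mM, which is high enough for either isomer to extend lifespan and for a pathway requirement to be hidden.

Question 1. Where should the D-serine culture fall, and how should she analyze it?

It should outlive the untreated parent but fall short of the L-serine culture. In such conditions D-serine has no apparent effect at 5 mM and a roughly constant benefit across 10–30 mM. She should run both isomers at 5, 10, 20 and 30 mM with untreated cultures, then compare mean lifespans and confidence intervals at each dose. L minus untreated gives the full gain, D minus untreated tests for inertness, and L minus D gives the advantage of the L form. Evidence for this ordering is limited to one strain and medium, so the series also establishes her own threshold.

Question 2. Could growth tests or medium chemistry show that D-serine is inactive?

No, they can only test particular explanations. She should offer D-serine to a serine biosynthesis mutant in dropout medium, expecting no growth even at 30 mM. That rules out nutritional replacement while leaving degradation and other activities possible. She should measure pH and acetic acid separately, because one can change without the other. At 10 mM, D-serine improves survival with pH unchanged. An osmolarity-matched culture would address a further explanation for this unexplained benefit.

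Question 3. Does the mutant's response make FSF1 irrelevant?

It does not. Losing FSF1 blocks the L-serine benefit at 5 mM and weakens it at 10 mM, yet permits strong extension at 30 mM. She should test this deletion, and those of the one-carbon genes SHM1, SHM2 and MTD1, where only L works, then repeat at higher doses. Each mutant must be compared with itself untreated, since some already live longer. Glucose restriction checks that further extension remains possible.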